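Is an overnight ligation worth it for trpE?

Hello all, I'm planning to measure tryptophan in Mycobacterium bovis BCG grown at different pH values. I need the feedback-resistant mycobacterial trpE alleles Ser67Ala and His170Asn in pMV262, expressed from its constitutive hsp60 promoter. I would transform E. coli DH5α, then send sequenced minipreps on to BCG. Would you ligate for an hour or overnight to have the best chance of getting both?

The host matters more than the ligation time. Those two pMV262 constructs consistently fail in DH5α, even though wild-type trpE clones there. Electroporating the ligations directly into BCG gets you correct clones of each.

Use phosphatase-treated vector and desalt before pulsing. Let the cells recover without antibiotic, spread them all on 7H11 plus 25 µg/mL kanamycin, and wait three weeks at 37°C. Screen by PCR across the vector-insert junctions so native trpE cannot fool you, then digest and sequence. Make your competent BCG before setting up either ligation.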